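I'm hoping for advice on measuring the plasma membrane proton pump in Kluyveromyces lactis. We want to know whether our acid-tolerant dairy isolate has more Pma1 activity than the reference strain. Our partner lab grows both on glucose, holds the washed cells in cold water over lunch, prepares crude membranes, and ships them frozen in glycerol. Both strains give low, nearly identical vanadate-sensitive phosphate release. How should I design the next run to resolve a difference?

The lunchtime wait in water stands out, especially with frozen shipping afterward. In Saccharomyces, expect glucose starvation to cost about 80% of Pma1 activity and frozen storage about half, despite glycerol. Combined, they can leave only oligomycin-sensitive background, which vanadate also inhibits. Your strains may match because neither pump is contributing, and extra replicates would not fix that.

1. Obtain live cultures, harvest directly from glucose medium, and prepare and assay membranes in one day.

2. Measure replicate rates without inhibitor, with 400 µM vanadate and with 40 µM oligomycin. Start with 10 µg for 60 minutes at 30 °C.

3. Compare strains using (uninhibited − vanadate) − (uninhibited − oligomycin). Oligomycin-resistant transporters would invalidate this correction, so treat it cautiously in an uncharacterized isolate.

4. Run the shipped material alongside, and call it undetectable if its corrected rate falls within replicate scatter.

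The size of these losses may differ in K. lactis. You can check by starving half of one culture, then assaying membranes from each half before and after frozen storage.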